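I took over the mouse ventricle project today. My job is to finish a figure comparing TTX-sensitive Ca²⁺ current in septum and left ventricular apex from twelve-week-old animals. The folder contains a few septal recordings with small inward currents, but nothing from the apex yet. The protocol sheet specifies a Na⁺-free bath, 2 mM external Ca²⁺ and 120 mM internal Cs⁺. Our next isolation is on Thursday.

I could simply add apical cells, but what would TTX actually remove? It blocks everything crossing the Na⁺ channel, including Cs⁺ leaving the cell. That efflux stays in the subtraction and opposes Ca²⁺ entry. The septal values are therefore probably underestimates, and a weaker apical current could disappear altogether.

So I need an impermeant internal cation, and I must redo the septum too. I'll make 150 mM N-methyl-D-glucamine with 4 mM Mg-ATP and 5 mM EGTA, titrated with HCl to pH 7.3 and kept slightly below bath osmolality. If I overshoot, I'll use Tris base. Potassium also permeates, so both solutions must be free of K⁺ as well as Cs⁺ and Na⁺.

For each region, I'll hold at −100 mV, test −90 through −25 mV every 5 mV, subtract the sweeps in 20 µM TTX, and plot full curves in pA/pF.

The evidence behind this is modest, so I'll look at every cell. Lingering outward current would send me back to check dialysis and drift.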